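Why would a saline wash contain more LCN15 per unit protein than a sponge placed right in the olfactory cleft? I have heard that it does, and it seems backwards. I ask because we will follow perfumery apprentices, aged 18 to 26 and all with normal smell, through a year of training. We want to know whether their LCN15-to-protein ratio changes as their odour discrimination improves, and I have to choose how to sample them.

The reason has not been pinned down. Saline may get to deep olfactory mucosa that a sponge misses. Alternatively, the sponge procedure might draw in background protein, or the sponge might keep some LCN15. Any of these could contribute.

You can choose without knowing which. In young adults with normal smell, a small head-down lavage is about tenfold richer in LCN15 per unit protein. It seems less backwards once you separate share from concentration. Sponge fluid carries around sixteen times more total protein, and lavage has no more LCN15 per millilitre. The sponge does pick up olfactory secretion, but seeing it in the right place tells you nothing about how much.

For your apprentices, I would do this:

1. Take a baseline sample before training starts, and use the same nostril at later visits.
2. Have the apprentice bend their knees and go face down until their forehead touches the floor.
3. Deliver 1 mL of saline, warmed to 37 °C, into the nostril and time 1 minute.
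4. Let them stand, and collect what drains out.
5. Drop the tube into liquid nitrogen, then store it at −80 °C.
6. Assay total protein and bring each sample to 2.5 µg/mL for the LCN15 ELISA. Sponge fluid taken down that far can read below the bottom standard, leaving you no usable baseline.
7. Divide the LCN15 concentration by the total protein concentration in the same diluted sample, and calculate each person's change from baseline.

Following individuals matters because healthy people start from very different values. The division takes care of the wash's unknown dilution, but extra protein from elsewhere in the nose will still lower the ratio, so note any colds or congestion at each visit.

Use lavage from the first visit to the last, and compare each apprentice's change in ratio with their change in discrimination score.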